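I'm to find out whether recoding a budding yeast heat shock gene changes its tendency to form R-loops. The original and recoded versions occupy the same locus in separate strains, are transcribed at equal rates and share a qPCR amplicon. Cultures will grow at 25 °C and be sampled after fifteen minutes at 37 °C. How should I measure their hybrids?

Most people would worry that recoding alters transcription, but the rates match. What concerns me is the journey from cell to tube, which a reversible structure has to complete intact. Extraction is indiscriminate, and whatever is least firmly held tends to leave with the material being cleared away. When Toxoplasma cysts are stained, prolonged detergent can remove a protein from the edge of older cysts, so that it appears to have migrated inward.

If I purified DNA for the usual S9.6 pull-down, DRIP, the hybridised RNA would be similarly exposed. DRIP can miss acutely induced hybrids even with a working constitutive control, probably because they fall apart without fixation. The evidence covers just one gene, but my conditions are close. Both versions could read as background, and I'd wrongly report that recoding does nothing.

So I'll capture the sites in cells by R-ChIP. Each strain gets tet-off FLAG-tagged RNase H1 or empty vector, with doxycycline withdrawn sixteen hours before harvest. I'll fix shifted and unshifted cultures at their own temperatures, before pelleting, in 1% formaldehyde for ten minutes, and quench with 0.27 M glycine. After sonication and anti-FLAG immunoprecipitation, I'll compare the two versions as percent input, accepting only signal that rises with heat and clears both the heated empty-vector control and an intergenic region.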